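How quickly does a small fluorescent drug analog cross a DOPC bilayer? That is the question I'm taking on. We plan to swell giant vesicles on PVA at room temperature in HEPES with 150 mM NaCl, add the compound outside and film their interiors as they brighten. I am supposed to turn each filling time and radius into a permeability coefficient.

These traces come from compound crossing each vesicle's exposed surface, and my calculation assumes a whole sphere bathed in solution. In this saline, DOPC grows as crowded hemispheres anchored to the PVA. Tapping releases them in packed groups, where neighbors cover one another and that assumption fails.

I'll therefore spread a light film, 5 µl of 1 mg/ml across a 22 mm circle, and after swelling gently pipette 200 µl up and down just above it. I won't tap, or sonicate, which introduces defects. Only free, single vesicles will enter my calculation.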